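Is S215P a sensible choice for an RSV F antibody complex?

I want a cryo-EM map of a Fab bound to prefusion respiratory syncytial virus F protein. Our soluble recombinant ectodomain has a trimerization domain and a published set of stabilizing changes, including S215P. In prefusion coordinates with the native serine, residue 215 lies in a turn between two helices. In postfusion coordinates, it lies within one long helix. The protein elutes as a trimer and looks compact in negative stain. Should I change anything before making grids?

No, go ahead with the construct you have.

A proline disfavors any conformation that needs an unbroken helix at its position. That becomes a problem when the state you want needs the helix too. In HSV-1 glycoprotein B, for example, the central helix is straight in both the closed prefusion and postfusion forms, and kinked in an open intermediate. H516P therefore traps the intermediate, and gently extracted full-length wild type is the better route to closed trimers.

Your coordinates settle the matter for F. Residue 215 already sits in a turn before fusion, with the native amino acid present, and becomes helical only on refolding. The proline is compatible with the shape you want and hinders the shape you want to avoid, which is how this kind of stabilization is meant to work.

Add a modest molar excess of Fab over binding sites, freeze your grids, and run ordinary 2D and 3D classification. Fit the existing prefusion model into the map, and list the substitutions in your methods.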